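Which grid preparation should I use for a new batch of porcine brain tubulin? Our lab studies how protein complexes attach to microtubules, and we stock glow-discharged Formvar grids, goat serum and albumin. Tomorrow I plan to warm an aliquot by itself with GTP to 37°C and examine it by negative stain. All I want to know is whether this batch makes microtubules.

Use a plain glow-discharged grid, and leave the serum and albumin in the fridge.

Microtubules assembling at 37°C stick to hydrophilic Formvar on their own. That causes trouble when you put a protein complex on the film and ask whether it binds them, since a filament held by the film can lie against a particle by accident. For that question you would block cold, block again warm, and judge the contacts against latex beads treated the same way.

Your aliquot is going on by itself, however, and you are asking only whether filaments form. Adhesion to the film is how you will collect them. Blocking would reduce the catch and could make a good batch look poor.

1. Thaw the tubulin quickly and put it on ice. Make it up in your usual assembly buffer with 1 mM GTP, at a concentration that normally polymerizes well.
2. Glow-discharge two or three grids shortly before use.
3. Warm the mix to 37°C for your normal assembly time, then float the grids on warm drops of it for about a minute.
4. Rinse briefly in buffer at 37°C. Keep the rinse warm, because cold takes unstabilized microtubules apart.
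5. Stain straight away with your usual negative stain, blot and dry.
6. Inspect several squares on each grid. Look for long, parallel-sided tubes roughly 25 nm wide, with protofilaments running lengthwise.

If you see only aggregates or empty film, repeat with fresh GTP beside an aliquot from a trusted batch, which will help separate a handling fault from inactive protein. If normal microtubules are plentiful across the unblocked grids, accept the batch as able to polymerize.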